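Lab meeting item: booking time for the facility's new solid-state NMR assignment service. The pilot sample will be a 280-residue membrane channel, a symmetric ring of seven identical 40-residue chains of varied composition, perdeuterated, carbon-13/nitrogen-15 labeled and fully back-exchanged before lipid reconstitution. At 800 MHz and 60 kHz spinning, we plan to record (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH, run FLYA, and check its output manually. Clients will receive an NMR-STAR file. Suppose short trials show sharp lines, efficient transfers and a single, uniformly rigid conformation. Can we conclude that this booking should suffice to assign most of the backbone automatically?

Let's start with the real size of the problem. Seven identical chains in a symmetric ring with one conformation give one set of resonances, so we are assigning 40 residues, with somewhat fewer amide peaks once we remove the N terminus and any prolines. Membrane helices can have poor dispersion, but with varied composition, sharp lines and three dimensions, so few signals should rarely overlap beyond recovery.

The six experiments form three pairs, linking neighboring amides through CA, CO and CB shifts. An ambiguity in one carbon can usually be settled by the other two, while CA and CB also indicate residue type. That gives FLYA ample redundancy for such a short sequence.

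Could the preparation hide part of the chain? Every experiment detects amide protons, and a perdeuterated membrane protein can retain deuterons in its protected core. Here, though, back-exchange is complete before reconstitution, so those sites will be visible in ordinary aqueous buffer. Deuteration also shifts CA and CB resonances, but the corrections are routine and the sequential matches are unaffected. Unlabeled lipids contribute many protons, yet the heteronuclear transfers largely filter their signals out. Spinning at 60 kHz heats the sample and could alter lipid phase or protein mobility, but the trials show a uniformly rigid protein with sharp lines under our conditions.

That leaves sensitivity, particularly in the longer CB experiments. Efficient trial transfers answer the main concern, and all seven chains contribute to each peak. Even if a few CB correlations are weak, we retain the CA and CO connections, and the planned manual check can catch isolated misassignments before we export the NMR-STAR file.

Yes, this booking should suffice to assign most of the backbone automatically. The remaining risk is a few gaps at termini or prolines, and we should book it as planned.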